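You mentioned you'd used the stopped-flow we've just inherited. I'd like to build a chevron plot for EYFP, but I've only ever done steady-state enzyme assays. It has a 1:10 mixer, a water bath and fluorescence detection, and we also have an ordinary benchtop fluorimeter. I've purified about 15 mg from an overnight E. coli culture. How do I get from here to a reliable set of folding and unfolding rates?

I'm an AI, so I haven't used your stopped-flow, but I'd start on the benchtop fluorimeter. EYFP mostly folds over seconds to minutes and can take hours or days to unfold. Your 15 mg is plenty.

Leave the protein overnight at room temperature in the dark to mature further, then gel filter it. Chloride and low pH quench EYFP, so use fresh urea in chloride-free 50 mM HEPES, pH 8, with 1 mM DTT at 25 °C. Excite at 500 nm and read at 530 nm, closing the shutter between readings.

For unfolding, dilute to 0.2 µM in 6 to 9 M urea. If that's impractically slow, raise the temperature for both limbs, or use guanidinium chloride with NaCl to hold total chloride constant. For refolding, unfold fully in 9 M urea, warming if necessary, and dilute 50-fold into a urea series. Use 0.5 M steps in triplicate, check urea by refractive index, and vary protein fivefold to detect aggregation.

Save the stopped-flow for phases lost during hand mixing. Its elevenfold dilution leaves at least 0.8 M urea. Average five shots and overlap some conditions with manual runs.

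Fit the fewest exponentials that give flat residuals, and plot each ln k against urea. Expect a nearly flat, proline-limited phase and an inaccessibly slow midpoint, so don't force a two-state fit.

A small, very slow refolding phase may be leftover immature protein forming its chromophore, easily mistaken for the proline phase. To check, reduce the chromophore with 5 mM dithionite in 8 M urea for ten minutes at 95 °C, then dilute 100-fold into aerated buffer. If the reoxidation rate matches that phase, leave it off the chevron.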